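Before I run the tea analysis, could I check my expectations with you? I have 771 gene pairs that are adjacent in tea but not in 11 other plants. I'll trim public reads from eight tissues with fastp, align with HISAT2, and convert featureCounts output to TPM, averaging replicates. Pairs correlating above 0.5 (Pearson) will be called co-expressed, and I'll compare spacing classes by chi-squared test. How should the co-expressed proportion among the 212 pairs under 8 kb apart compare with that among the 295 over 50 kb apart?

I start from the biology: close neighbours can share chromatin and regulatory elements, and that influence generally weakens with distance. Adjacency that is peculiar to tea may have had less time to be shaped by selection, but proximity can act without it. Then I ask what each processing step might add.

Trimming with fastp shortens some reads, and HISAT2 may place those ambiguously when neighbours are recent duplicates. By default, featureCounts discards multimapping reads and those overlapping two genes, which mostly costs signal. Conversely, readthrough transcription or one gene annotated as two could make close pairs correlate artificially. To create a ten-point difference, such errors would have to convert about twenty of the 212 close pairs. I would inspect the tightest pairs for bridging reads, but most genes separated by kilobases are counted independently, so I doubt this would dominate.

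TPM conversion divides by gene length, which cancels in Pearson correlation. It also gives genes a shared denominator, so abundant leaf transcripts or differences between public libraries can move unrelated genes together. Averaging then leaves only eight points, for which a correlation above 0.5 arises by chance roughly 10% of the time, and more often with shared tissue patterns. These effects raise the background in both spacing classes. They would need to affect one class preferentially to produce a difference, and I see no strong reason for that.

I therefore expect a higher co-expressed proportion among the 212 pairs under 8 kb apart than among the 295 over 50 kb apart, probably by a modest margin, with plenty of distant pairs still passing the threshold. The chi-squared comparison is suitable. If the proportions are around 30 to 40%, I estimate that a gap of roughly eight or nine percentage points would reach significance, so a smaller real difference could go undetected.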